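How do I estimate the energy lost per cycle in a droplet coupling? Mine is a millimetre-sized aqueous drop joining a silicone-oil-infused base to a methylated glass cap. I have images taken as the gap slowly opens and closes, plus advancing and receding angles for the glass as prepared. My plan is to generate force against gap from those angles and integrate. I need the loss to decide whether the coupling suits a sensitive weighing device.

Images like yours arise from two ends doing different jobs. The infused end does nearly all the sliding. Oil can also travel over the drop to the cap, where it may form a pinning ridge instead of a lubricating film. The cap's radius then hardly changes, while its angle traces a sloping loop about twice as wide in range as on dry glass, with no plateaus. Your planned inputs would give the wrong force loop.

Measure the cap's angle θ, contact radius R and signed principal curvature radii R₁ and R₂ in every frame. Obtain the cloaked tension γ by pendant drop. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) separately for opening and closing. The area enclosed by force against gap is your loss. Check it with a force sensor, and keep the final orientation, since putting the infused plate on top can increase hysteresis.

The evidence covers few materials and only slow motion. Test your glass by cycling a sessile drop's volume before and after oil reaches it. Widening indicates ridge pinning.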